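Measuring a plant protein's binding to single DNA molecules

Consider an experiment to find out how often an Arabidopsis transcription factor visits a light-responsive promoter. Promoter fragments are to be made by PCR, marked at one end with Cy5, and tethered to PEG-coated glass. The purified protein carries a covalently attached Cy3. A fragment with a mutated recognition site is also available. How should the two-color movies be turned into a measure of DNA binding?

The natural first attempt is to map the DNA spots, count protein arrivals there, and subtract arrivals at places without DNA. This accounts for sticking to the surface. It misses any attraction to the mapping dye, which occupies the same position as the DNA. A protein held by that dye scores as bound however well the channels are aligned. Signal on the mutant cannot decide the issue alone, because it might come from the mutant's dye or from real binding to the altered sequence.

Dye sticking appears to occur between Atto633 on DNA and human TFIID labeled with Atto565-Tris-NTA, on polystyrene-coated glass. Whether it extends to other labels, proteins and surfaces is not established, so test the plant system as follows.

1. Build a unique restriction site into the Cy5 primer for both fragments. Anchor each by its other end, so that cutting frees the dye and leaves the binding region tethered. Removing about ten nucleotides with NdeI takes off roughly 95% of the dye.
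2. Load the Cy5-labeled mutant into two matched chambers and record the DNA positions in each.
3. Digest one chamber. Give the other the same treatment without enzyme, and wash both.
4. Add the same Cy3-labeled protein to each, at the same concentration and for the same time.
5. Score arrivals against the recorded positions, subtract surface background, and compare the chambers.

Clearly greater colocalization on the uncut DNA indicates that the labeled end contributes false binding. Switching the protein's label would not help if the protein itself were sticking to the dye, whereas removing the dye addresses sticking by either the protein or its label.

If the chambers behave alike, leave Cy5 on for the promoter measurements. If the uncut chamber is clearly higher, map, digest and wash before adding protein in every run.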